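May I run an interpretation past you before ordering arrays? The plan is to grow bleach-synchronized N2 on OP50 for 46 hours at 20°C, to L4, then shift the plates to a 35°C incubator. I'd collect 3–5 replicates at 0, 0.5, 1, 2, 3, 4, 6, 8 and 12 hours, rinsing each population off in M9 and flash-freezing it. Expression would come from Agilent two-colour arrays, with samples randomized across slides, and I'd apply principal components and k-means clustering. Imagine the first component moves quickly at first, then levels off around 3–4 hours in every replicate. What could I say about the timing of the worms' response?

You could say that the dominant transcriptional response develops rapidly and then settles, or slows markedly, about 3–4 hours after the shift.

My first thought is whether that plateau could just be dead worms, since rinsing collects everything on the plate. But for death to flatten the curve, much of the population would have to be dead by 3–4 hours. N2 at this stage generally survives that long on plates at 35°C, with substantial death coming several hours later. Mortality could contribute to the 8- and 12-hour samples, but it comes too late to explain where the curve bends. So I'd read the bend as a change in living animals.

With agreement across replicates and randomized slides, I'd be comfortable describing an early phase of rapid change followed by a comparatively stable one along that component. Your sampling places the transition to within about an hour, measured from moving the plates. The k-means clusters will then show which genes rise early, peak transiently or keep changing. I'd order the arrays.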